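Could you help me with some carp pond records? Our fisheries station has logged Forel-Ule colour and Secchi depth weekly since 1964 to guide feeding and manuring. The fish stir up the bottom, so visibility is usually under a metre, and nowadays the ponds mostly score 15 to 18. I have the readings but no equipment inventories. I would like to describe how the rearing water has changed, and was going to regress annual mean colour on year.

First, check every year's turbid readings for classes of 12 or more. These require the Ule set (12-21), and earlier staff may have owned only the Forel set (1-11). Your regression would then turn new equipment into browning.

Multiply each year's turbid sample count by the share of comparable recent samples reaching 12. If that predicts many and you find almost none, treat the year as probably capped, unless green blooms explain it. You need no inventory to justify this. Remove capped periods entirely, and fit your regression from when high classes occur consistently.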